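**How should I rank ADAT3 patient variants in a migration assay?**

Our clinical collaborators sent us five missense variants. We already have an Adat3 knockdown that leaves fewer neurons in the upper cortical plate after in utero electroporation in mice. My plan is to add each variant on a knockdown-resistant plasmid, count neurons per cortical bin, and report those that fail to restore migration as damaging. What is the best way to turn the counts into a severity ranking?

**Accepted answer**

First get wild-type rescue working with ADAT2 co-expressed, and then keep ADAT2 in every variant condition. The two proteins form an obligate complex, and even normal ADAT3 can fail to rescue by itself. Your plan could therefore label harmless variants as damaging, or convince you that a good knockdown is off-target.

Unpaired ADAT3 tends to aggregate, and the neuron's own ADAT2 may be insufficient to stabilize what you add. That explanation is still an inference in neurons, so check the behavior of your constructs as you go.

1. Express ADAT3 with and without ADAT2, and blot both soluble and total protein.
2. Run a non-targeting control beside knockdown with empty vector, resistant ADAT3, ADAT2, or both. Expect only the last to approach control.
3. Drive both subunits from promoters active in the same neurons at the same stage. Test ADAT2 and the pair without knockdown to catch overexpression effects.
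4. Titrate ADAT3 with ADAT2 present, for example at 0.5, 0.75 and 1.0 µg/µl, and take the lowest fully effective dose. Small differences can matter, and the dosing evidence is too thin to borrow someone else's value.
5. Confirm that Adat2 knockdown causes a similar defect. To check that your assay depends on catalysis, substitute inactive ADAT2 in the rescue.
6. Now swap in each variant at protein levels comparable to wild type. Score about four days after electroporation, because delayed neurons can catch up after birth.

For ranking, calculate (V − K)/(W − K), where V, K and W are the fractions of neurons in the upper plate for variant plus ADAT2, knockdown with empty vector, and wild type plus ADAT2. Zero means no rescue and one means wild-type rescue. Report the uncertainty across embryos.

A score near one does not make a variant benign, since forced co-expression can conceal instability. Measure solubility and enzymatic activity separately before replying to the clinicians.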